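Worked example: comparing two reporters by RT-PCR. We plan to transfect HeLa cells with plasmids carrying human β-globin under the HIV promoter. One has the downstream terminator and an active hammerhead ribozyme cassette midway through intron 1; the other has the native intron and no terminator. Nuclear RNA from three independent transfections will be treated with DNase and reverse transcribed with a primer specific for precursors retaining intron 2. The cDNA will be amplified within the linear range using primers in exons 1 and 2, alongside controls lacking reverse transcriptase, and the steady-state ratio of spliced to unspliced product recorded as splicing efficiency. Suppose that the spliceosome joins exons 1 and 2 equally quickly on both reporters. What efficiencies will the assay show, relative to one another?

The assay counts RNA molecules that are continuous from the intron 2 priming site back to exon 1. A precursor with intron 1 removed gives the short product, and one with intron 1 intact gives the long product. A precursor cut within intron 1 gives neither, because reverse transcription stops at the break.

The concern is therefore unequal loss of unspliced RNA. Ordinary nuclear decay might differ somewhat with termination, but the active hammerhead provides a direct route of loss in only one reporter. To matter, it must cut about as quickly as splicing occurs. Hammerheads that work in cells typically cut within seconds to minutes, while splicing takes roughly minutes, and cutting can continue during RNA handling in magnesium-containing buffers. A large effect is likely.

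Cutting need not remove the spliced signal, since exons held together by the transcription and splicing machinery can still be joined, and equal joining is assumed here. The numerator is thus preserved while the denominator shrinks. As a rough illustration, cutting 80% of the unspliced molecules raises the ratio fivefold. DNase, controls lacking reverse transcriptase and linear amplification cannot reveal this.

The ribozyme and terminator reporter will therefore show a higher apparent splicing efficiency, possibly several-fold, despite identical splicing rates. This could easily be mistaken for stimulation by termination. The terminator should instead be tested between reporters with identical introns, either native or carrying a catalytically inactive hammerhead. Comparing active and inactive cassettes with the same terminator would expose the contribution of cleavage.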